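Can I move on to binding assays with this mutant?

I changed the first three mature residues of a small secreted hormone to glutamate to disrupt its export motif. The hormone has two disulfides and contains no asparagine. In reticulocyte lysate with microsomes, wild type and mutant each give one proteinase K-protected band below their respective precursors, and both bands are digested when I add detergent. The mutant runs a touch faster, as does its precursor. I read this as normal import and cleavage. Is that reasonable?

Your hormone has no asparagine, so it has no N-glycan to lose. A faster acidic mutant needs more scrutiny when the new residues sit between the cleavage site and a nearby sequon, where they can block glycosylation despite normal cleavage. Reports on that are mixed, so check any such construct with asparagine-to-glutamine standards and Endo H. Here those controls would add nothing. Protection supports import, the drop from precursor supports cleavage, and an offset already present in the precursor fits a charge effect. Go ahead with your binding assays.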